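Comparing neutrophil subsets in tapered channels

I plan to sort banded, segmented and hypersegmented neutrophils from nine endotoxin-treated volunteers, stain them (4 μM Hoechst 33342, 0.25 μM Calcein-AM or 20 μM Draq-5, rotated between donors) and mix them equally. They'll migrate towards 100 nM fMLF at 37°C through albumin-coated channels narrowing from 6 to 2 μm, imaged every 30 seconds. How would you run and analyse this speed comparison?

Hoechst and Draq-5 bind DNA, and 20 μM Draq-5 could plausibly affect chromatin or motility where the nucleus must squeeze through 2 μm. To masquerade as a subset difference, though, a dye would have to stay with one subset. Your rotation prevents that: with each subset receiving each dye in three of the nine donors, dye effects balance out and can be estimated separately. Keep the design.

Stain and wash the subsets in parallel, mix them and load promptly, so that all share the same gradient and time since sorting. Use low illumination, and track single cells with the dye assignments concealed, excluding collisions by a preset rule. Calculate speed over matched width intervals, and record the fractions that stall, reverse or pass through.

Fit a mixed model with subset, width, their interaction and dye as fixed effects, and donor, subset within donor and cell as random effects. Report paired subset differences with confidence intervals, treating the nine donors as your replicates. The interaction tells you whether narrowing slows one subset more than another.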